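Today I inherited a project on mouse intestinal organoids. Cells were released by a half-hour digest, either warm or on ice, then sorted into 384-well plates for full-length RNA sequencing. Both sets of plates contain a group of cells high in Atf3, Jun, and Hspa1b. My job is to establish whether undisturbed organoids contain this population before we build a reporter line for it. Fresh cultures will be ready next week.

I am tempted to trust the cold plates, but cells on ice can still switch on heat shock genes and add a response to cold itself. Both digests could have produced this population. Evidence for that comes from a single system, so I will call its origin unresolved and measure new synthesis here.

1. I will replicate both protocols with 10 mM 4-thiouridine in the buffers for 30 minutes, away from light. This high dose suits only brief exposures.
2. Unlabeled digests will give me background conversions and show whether the label alters expression. If it does, I will titrate down.
3. I will label intact organoids for the same time and homogenize them immediately. Without them, I could mistake naturally fast turnover for induction.
4. Extracted RNA gets 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. Cells get 80% methanol, then 10 mM iodoacetamide overnight at room temperature. I will quench both with DTT before making libraries.
5. The label now reads as T-to-C conversions, which I will count at base quality 20 or higher. In bulk data, I will mask positions with over 25% mismatches or under ten reads, since variants mimic labeling.
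6. For each gene, I will divide conversions by reference T bases sequenced, flagging rates at least five standard deviations above the all-gene mean. Flagged genes that stay low in both controls point to the digest.
7. I will discard single-cell molecules carrying two or more conversions, rebuild the counts, and recluster with identical settings, then vary that cutoff. Regressing out a stock stress list could erase real activation.

If the population merges with its neighbors and its markers label strongly only during digestion, I will advise against the reporter. Persistence would be weaker evidence, because labeling is incomplete and misses earlier stress, RNA degradation, and selective cell loss.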